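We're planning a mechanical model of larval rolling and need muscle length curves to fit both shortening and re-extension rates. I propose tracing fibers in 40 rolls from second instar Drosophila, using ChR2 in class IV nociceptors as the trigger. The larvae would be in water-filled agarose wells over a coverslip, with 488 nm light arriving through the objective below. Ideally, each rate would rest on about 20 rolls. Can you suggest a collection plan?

Ordinarily one would trace all 40 rolls and fit them together, but your re-extension rate would then rest on only about eight. Your arrangement yields around four contracting views for every relaxing one, even while clockwise and counterclockwise rolls stay roughly level.

Keep it for shortening. For re-extension, check the phase of your first 20 or so rolls, and continue unchanged if they divide evenly. If lengthening is uncommon, move the stimulus to the far side as a test. Whether the imaging light can be made weak enough to stop driving ChR2 remains to be seen. If the majority reverses, use lamp position to select phase. If not, the cause is still undecided.

In that case, enlarge the collection. I would budget about 120 rolls for 20 relaxing views, as a working guess, and many more larvae because rollers are a small minority.

If that is too expensive, pilot Goro neuron activation, remembering that not all rolling pathways use those cells. It evokes both orientations but has no demonstrated advantage for relaxation. Use it only if a second batch of 20 rolls contains a greater proportion of relaxing views.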